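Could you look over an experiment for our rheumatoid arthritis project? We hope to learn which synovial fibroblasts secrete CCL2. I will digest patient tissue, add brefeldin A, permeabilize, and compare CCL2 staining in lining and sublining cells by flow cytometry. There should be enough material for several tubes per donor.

Run a surface-only CCL2 stain beside the permeabilized one for every donor. Use cold, intact cells, the same antibody and separate background controls.

Permeabilized staining counts external protein too. In B16-F10 mouse melanoma digests, that accounts for most of the bright CXCL12 signal on CD34-low αSMA-low fibroblasts. Whether this extends to synovial CCL2 is an open question, which the extra tube checks.

If every subset's surface signal is near background, keep your planned readout. If a subset stains mainly outside, hold off calling it a secretor until transcripts or other independent evidence agree.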